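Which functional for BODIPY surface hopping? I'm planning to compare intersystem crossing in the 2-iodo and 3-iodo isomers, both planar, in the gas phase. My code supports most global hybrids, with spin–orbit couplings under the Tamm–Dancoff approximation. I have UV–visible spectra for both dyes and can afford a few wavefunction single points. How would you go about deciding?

Best answer: Ask whether your reference data contain the states responsible for the thing you want. If they don't, fitting rewards accuracy in one class of states while leaving errors in another entirely unpunished.

Your spectra show ππ* states, whose couplings to nearby triplets are just a few cm⁻¹. Iodine acts mainly through dark, high-lying excitations out of its in-plane lone pair, with couplings of hundreds of cm⁻¹ and up. B3LYP tends to win on bright singlets while placing these nπ* charge-transfer states upwards of 1 eV too low. Half the gap means about four times the mixing, so an apparent isomer effect could partly reflect that error.

Spend your single points on locating those states, and require the functional to reproduce them. For each isomer, run ADC(2) with about ten roots per spin, continuing until the nπ* and C–I σ* excitations appear. Repeat with your candidates under Tamm–Dancoff, including BHLYP and M06-2X, with the same triple-zeta basis and pseudopotential. You can recognize nπ* states as nearly degenerate singlet–triplet pairs with an orbital overlap Λ of 0.15–0.2. Drop any functional that puts them or the σ* states much too low, and carry the strongly coupled ones into the dynamics.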